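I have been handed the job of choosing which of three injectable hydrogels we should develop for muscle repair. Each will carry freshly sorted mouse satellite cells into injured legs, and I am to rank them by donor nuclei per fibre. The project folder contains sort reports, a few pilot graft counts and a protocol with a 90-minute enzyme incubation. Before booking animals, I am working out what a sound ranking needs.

These counts come from cells that were first digested out of muscle, which activates p38 and JNK and weakens survival and engraftment. My ranking could therefore reflect which gel best rescues damaged cells. I will keep 10 µM SB202190 and 2.5 µM SP600125 present through digestion and sorting, with a tenth as much at harvest and in washes. Digestion will last about 40 minutes, with freed cells removed to ice halfway. Since support for the grafting benefit is still modest, I will check it against a DMSO-only isolation first.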